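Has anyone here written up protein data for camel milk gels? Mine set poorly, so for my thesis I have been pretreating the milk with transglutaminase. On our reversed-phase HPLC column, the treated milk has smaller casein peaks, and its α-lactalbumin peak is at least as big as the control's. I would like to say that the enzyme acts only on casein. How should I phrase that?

Best answer: Traces like yours can arise when linked proteins leave their original peaks and, most likely, emerge together with a whey protein. The detector adds both signals, so α-lactalbumin could be declining under an undiminished peak. The enzyme prefers casein but may modify whey proteins too.

Before claiming selectivity, compare several doses with an identically heated no-enzyme sample by non-reducing SDS-PAGE, including an α-lactalbumin standard. If its monomer band dwindles with dose, it is being modified. Write "no detectable loss" only if calibrated band measurements agree, and give their precision.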